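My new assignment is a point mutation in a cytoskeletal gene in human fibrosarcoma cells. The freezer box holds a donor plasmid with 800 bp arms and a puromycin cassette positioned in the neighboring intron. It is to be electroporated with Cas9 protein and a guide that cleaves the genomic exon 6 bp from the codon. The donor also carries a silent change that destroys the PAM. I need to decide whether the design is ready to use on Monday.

Is 6 bp too close? Distance is a concern when the donor is cut within its homology and the chromosome stays whole. There, the broken plasmid is repaired from the chromosome, so a nearby edit tends to be replaced with the original sequence. In that arrangement I would leave about 1 kb and consider cleaving the donor inside the cell.

Here, Cas9 breaks the chromosome, and the altered PAM protects the donor. Information flows from the intact donor into the broken locus, and changes closest to the break are the most likely to be copied. Moving the cut a kilobase away would only hurt, so I will keep the design.

On Monday I will electroporate the donor with the assembled Cas9 and guide, including donor-only and mock controls. After two or three days of recovery I will add puromycin, and I will pick colonies once they are large enough. I will amplify both junctions with primers outside the arms, sequence the codon, and check any remaining alleles for indels.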